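A surface chemist who has verified a carbon coating would naturally assume that droplets added afterwards rest on carbon. Yet enough ionic liquid can displace the film and expose its support, so the wetting measurement describes the wrong material. The general point I take from this reading is that an inspection vouches for a layer only until the next liquid arrives.

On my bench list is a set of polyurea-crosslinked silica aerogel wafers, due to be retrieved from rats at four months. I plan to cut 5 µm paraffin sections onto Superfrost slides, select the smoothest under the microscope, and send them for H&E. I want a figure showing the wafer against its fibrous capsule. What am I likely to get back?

I too would be approving a layer before it meets the liquids that could overcome its adhesion. My selection step matches the chemist's coating check, the wafer matches the carbon, and the staining solutions do the lifting. Even my best sections will probably return as capsules surrounding gaps. A reader could see resorption there, or underestimate inflammation because attached cells left with the wafer.

The chemist can lower the dose, but I need the whole stain, so I must improve the hold. This aerogel gets through processing and sectioning, only to detach readily in the early staining steps on Superfrost, poly-L-lysine or silane. Glass coated with egg albumin retains it through H&E and coverslipping, though the evidence is sparse and the reason unproven. I'll ask for albumin explicitly and cut spares. One trial section and one of unimplanted aerogel will go ahead of the batch, and I'll examine both before dewaxing and once coverslipped.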